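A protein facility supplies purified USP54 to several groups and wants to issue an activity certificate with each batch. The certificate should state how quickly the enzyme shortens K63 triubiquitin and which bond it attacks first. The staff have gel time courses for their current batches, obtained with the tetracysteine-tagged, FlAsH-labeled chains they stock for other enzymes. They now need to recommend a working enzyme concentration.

The substrate must change before any concentration is recommended. FlAsH impairs USP54, so these time courses can understate the activity of every batch. Recommending more enzyme would conceal the error and pass it on to each user. Certify the batches with chains carrying TAMRA–maleimide on a single C-terminal cysteine of the proximal ubiquitin.

Begin with an acceptor ubiquitin in which a short tail containing one cysteine replaces the last glycine. This confines it to the proximal position. Incubate a tenfold excess of it with 180 µM K63 diubiquitin, E1, UBE2N/UBE2V1 and Mg-ATP at 37 °C. When the diubiquitin is used up, recover the trimer by cation exchange. React it with 1.1 equivalents of TAMRA–maleimide for one hour at room temperature in PBS containing 1 mM TCEP. Stop with 5 mM DTT, and clear excess dye by dialysis followed by size exclusion.

Next, establish the working enzyme concentration on unlabeled chains, and digest labeled and unlabeled chains in parallel under the same conditions. Read both by Coomassie. A lag in the labeled sample calls for two further controls: tagged chains lacking dye, and unlabeled chains mixed with free dye.

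For the batch assay, a reasonable starting point is 300 nM USP54 and 3 µM substrate at room temperature in PBS with 5 mM DTT. Withdraw samples between 1 and 60 minutes, making sure that some show little conversion. Resolve them on 4–12% Bis-Tris gels and record fluorescence before staining. USP54 should first yield fluorescent monoubiquitin and unlabeled diubiquitin, the signature of cutting beside the proximal unit. Early fluorescent diubiquitin would signify a distal cut. Lingering diubiquitin is normal because it is cleaved more slowly.

Finally, fit the surviving trimer fraction to exp(−k_obs·t). Enter k_obs on the certificate as an apparent rate, together with the assay conditions.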